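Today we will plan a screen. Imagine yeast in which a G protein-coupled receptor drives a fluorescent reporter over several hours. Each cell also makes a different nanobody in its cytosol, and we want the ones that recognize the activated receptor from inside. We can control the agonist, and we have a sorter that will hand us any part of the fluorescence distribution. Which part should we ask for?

Test a known active-state binder before you draw any gate. Put it in your screening strain, put an irrelevant nanobody in a parallel culture, and compare output, corrected for density, with no agonist, a middling dose and a maximal dose. If the binder brightens the cells, look for its relatives among bright cells. If it dims them, look among dim ones.

Why bother, when a nanobody in the G protein pocket ought to block signaling? Sometimes it does, and AD101 silences the adenosine A2A response. But with a mutant angiotensin receptor in yeast that secrete their agonist, such nanobodies push the response up twofold, tenfold or even more, and the baseline doesn't move. We suspect that they help receptor reach the surface, though improved agonist affinity could also account for it. Either way, a dim gate would send those binders to waste.

Your test speaks only for that binder and guides you on its relatives. So if your library is diverse, if you have no known binder, or if you see no shift despite confirmed expression and agonist response, collect both tails in separate tubes.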